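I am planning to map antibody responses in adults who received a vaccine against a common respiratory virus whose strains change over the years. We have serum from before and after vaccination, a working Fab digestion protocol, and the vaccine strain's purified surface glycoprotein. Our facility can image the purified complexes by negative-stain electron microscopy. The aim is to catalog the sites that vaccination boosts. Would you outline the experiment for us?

These maps arise from Fabs that stay on the antigen after free Fab is removed. B cell activation is more forgiving, because many receptors can engage together. A vaccine may therefore recall antibodies from an earlier infection that bind its own antigen too weakly to be imaged. Adding more Fab will not stop them leaving during purification.

1. Alongside the vaccine glycoprotein, express versions from strains your donors probably met, including in childhood.
2. Pair each bleed with each antigen separately. Incubate about 500 µg of digest with 10 µg of antigen for 16–20 hours at room temperature.
3. Run size exclusion, stain at about 20 µg/mL after equally short delays, and classify 100,000–400,000 particles per complex.
4. Judge each antigen against its own prevaccination map, so that longstanding antibodies are not mistaken for a boost. Catalog every site that appears or increases on any antigen.
5. Confirm sites unique to older strains by competition on paired sera.

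Direct support for this is limited, so pilot the panel on a few donors. Call unseen sites undetected.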